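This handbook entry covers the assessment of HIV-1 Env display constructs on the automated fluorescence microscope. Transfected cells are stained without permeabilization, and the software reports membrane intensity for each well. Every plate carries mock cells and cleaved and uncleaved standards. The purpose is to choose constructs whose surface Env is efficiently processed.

Most users start with VRC01/F105, but a shielded CD4 binding site can leave cleaved Env dark with both, even when VRC01 neutralizes that isolate.

1. Image 2G12 and PGT121, because they report expression from outside that site.
2. Divide PGT151, F105, b6 and 39F intensities separately by one marker's intensity, all mock-subtracted, to correct for abundance.
3. Score the standards likewise, since no universal cutoff exists.
4. Advance constructs with high PGT151 and low non-neutralizing binding to biochemical confirmation, even with dim VRC01, because dimness may reflect only epitope access.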